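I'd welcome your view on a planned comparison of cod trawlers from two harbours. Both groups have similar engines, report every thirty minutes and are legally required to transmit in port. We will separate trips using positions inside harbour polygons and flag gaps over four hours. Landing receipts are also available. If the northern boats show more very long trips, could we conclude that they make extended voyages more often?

Not from that alone. Your definition accepts a port call only when it leaves one particular trace. Any all-or-nothing test undercounts the real cases that lack its chosen sign. In drug-site mapping, for instance, a site is often accepted only if excess drug prevents labelling by an analogue, yet true sites can fail, possibly because the analogue binds more tightly.

Your required sign is a harbour position, and the law doesn't guarantee one. Something like one trip in eight can be missing it at the start or finish, though your rate may differ. Silence throughout a call welds two trips together, so poorer reporting in the north could masquerade as endurance. Your flags would mark those tracks without settling them.

For each gap near port, calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are the distances to port before and after, and v is transit speed. Split if the boat was inbound, reappears outbound and had time to stop, tuning thresholds for each harbour against known trips. Match receipts by vessel, dates and fishing area. Set each boundary from travel time to the dock, because the gap's midpoint can count berth time as sea time. Then see whether the northern excess survives.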